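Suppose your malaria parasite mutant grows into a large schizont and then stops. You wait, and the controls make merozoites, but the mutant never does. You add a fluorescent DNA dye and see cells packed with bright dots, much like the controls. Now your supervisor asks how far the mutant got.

What does a dot tell you? It tells you that some DNA has moved away from other DNA. In Plasmodium, that happens inside an intact nuclear envelope, and the last nuclear division waits for segmentation. Your mutant never segmented, so two dots may well share one nucleus. Call each dot a nucleus, and you may credit the parasite with a division it never made. A better objective won't help, because the dye doesn't show the envelope.

So count twice. From the same late culture, count nuclei by Giemsa and foci by Hoechst, and keep those names. Use the same bins, with a top bin that normally takes the final division to reach. For P. berghei, that means more than ten. Then compare mutant with control for each stain.

Check your segmented controls first, because the stains should roughly agree there. If they do, and your mutant often reaches the top bin by Hoechst but hardly ever by Giemsa, suspect a failed final division. I say "suspect" because the evidence is thin and Giemsa can merge crowded nuclei. To settle it, image the envelope.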